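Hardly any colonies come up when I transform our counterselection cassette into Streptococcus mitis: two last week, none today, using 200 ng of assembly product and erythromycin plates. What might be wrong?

Poor competence is my best bet, as S. mitis varies greatly between strains. Use the competence peptide matching your strain's comC, since peptides often don't cross-react. Add about 200 to 300 nM with the DNA at an OD600 of 0.05 to 0.1 in C+Y or a similar medium, and allow two to three hours at 37 °C before plating.

Next is the DNA, because little of an assembly may be full length. Amplify it with the outer primers, check for a single band, and use 0.5 to 1 µg per mL. Aim for arms of at least 1 kb, ideally 2 to 3 kb, from your own strain.

Selection could also be too harsh. Use the lowest erythromycin concentration that suppresses the parent, often 0.3 to 1 µg/mL, and incubate for 48 hours in 5% CO2. Keep any counterselection agent or inducer out, since leaky toxicity alone can cost you transformants.

To separate these, run no DNA, your cassette, and a plain erythromycin marker with the same arms, ideally alongside DNA known to transform. If everything fails, work on competence and plates. If only the cassette fails, suspect its assembly or toxicity. If both constructs fail but the known DNA works, suspect the arms or an essential target.

Check last week's two colonies by junction PCR first, because one correct clone with working counterselection is enough. If yours is an inducible toxin cassette, plate dilutions with and without inducer and look for about 1,000-fold killing, as a version that works in one streptococcus can fail in another. If killing is poor, sequence the cassette and try another repressor variant.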